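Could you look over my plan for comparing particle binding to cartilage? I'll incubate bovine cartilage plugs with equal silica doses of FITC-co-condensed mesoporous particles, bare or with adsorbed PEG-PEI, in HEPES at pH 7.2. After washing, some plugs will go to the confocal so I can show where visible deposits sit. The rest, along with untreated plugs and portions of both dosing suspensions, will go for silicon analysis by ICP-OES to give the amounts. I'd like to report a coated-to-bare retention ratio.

Fluorescence per milligram of FITC-silica depends on the formulation, and adsorbing PEG-PEI lowers it by a factor of roughly 5 to 20 in HEPES at pH 7.2. That matters whenever intensity is converted into particle mass, and it is why such assays need separate standards for coated and bare material.

Your amounts will come from silicon, whose measurement does not depend on how brightly the dye shines. The images only locate deposits, so your plan is sound as it stands.

Wash all plugs alike, weigh those destined for ICP-OES, and put them through the facility's normal silicon preparation and calibration. Subtract the background expected for each plug's weight, using the untreated plugs. Divide the remaining silicon by the silicon in the applied dose to obtain the fraction retained. Then divide the mean coated fraction by the mean bare fraction, and give a confidence interval based on your independent replicates.

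Report that value as your retention ratio, and present the confocal images beside it to show where the deposits lie.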